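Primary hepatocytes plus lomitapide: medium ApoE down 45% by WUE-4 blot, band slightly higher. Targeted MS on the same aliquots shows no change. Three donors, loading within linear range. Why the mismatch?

My best bet is that secretion is unchanged and WUE-4 is under-reading sialylated ApoE. Inhibiting MTP, as lomitapide does, can increase ApoE sialylation in primary hepatocytes. That slows the band and weakens WUE-4 detection even in denatured samples within the linear range, while MS of unmodified peptides is unaffected.

Split both vehicle and treated aliquots and incubate with broad-specificity sialidase or buffer alone for an hour at 37°C, before adding SDS, which can inactivate the enzyme. O-glycosidase is optional, and PNGase F won't help. Run each pair together, recheck linearity, and probe duplicate blots with WUE-4 and a polyclonal. If the upper band collapses and the digested samples match MS, sialylation explains it. If only the polyclonal matches MS, the problem is still antibody recognition.

If both antibodies show the drop after digestion, check the MS peptides individually. Sequences shared with bovine ApoE could mask a decrease if you used serum, and fragments could maintain the MS signal while intact protein falls, so look for lower bands.

If several human-specific peptides across the protein agree, report the MS result.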